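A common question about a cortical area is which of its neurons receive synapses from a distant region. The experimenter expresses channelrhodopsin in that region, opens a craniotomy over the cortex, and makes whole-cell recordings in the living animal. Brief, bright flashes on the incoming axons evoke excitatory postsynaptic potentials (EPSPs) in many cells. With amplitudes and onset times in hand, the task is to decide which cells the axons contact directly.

The brain here is intact and strongly lit. At about 20 mW, direct EPSPs survive tetrodotoxin (TTX) alone while indirect ones vanish, so copying the slice recipe's 4-aminopyridine adds a needless convulsant. Apply 1 mM TTX topically, since micromolar slice doses might leave deep neurons firing. Once injected current evokes no spikes, repeat the flashes and count surviving responses as direct. Compare pre-drug latencies in roughly 15 cells to set a cutoff, usually near 5 ms. If the groups separate well, classify later cells without drugs, under identical light.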